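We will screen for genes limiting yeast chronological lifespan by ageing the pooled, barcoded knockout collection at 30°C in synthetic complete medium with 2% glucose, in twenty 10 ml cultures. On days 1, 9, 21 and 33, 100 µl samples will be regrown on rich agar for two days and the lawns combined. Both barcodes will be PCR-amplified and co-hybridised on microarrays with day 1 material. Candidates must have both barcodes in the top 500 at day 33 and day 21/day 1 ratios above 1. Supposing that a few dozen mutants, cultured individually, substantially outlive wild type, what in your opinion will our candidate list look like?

Your arrays measure each strain's share of the cells that grew on the plates, so the question is how closely that tracks survival in a culture of its own. Two days of regrowth adds a bias for quick recovery and growth. The day 1 reference cancels much of that, although not differences in recovery that emerge with age.

The larger problem is the ageing pool. In 2% glucose synthetic medium, lifespan depends heavily on acidification and on what cells consume and excrete. A mutant that lives long by making its own medium less harmful loses that advantage among thousands of neighbours. Conversely, one that tolerates the shared medium, or divides on nutrients released by dead cells, gains without being long-lived alone. This could easily dominate. If viability falls to roughly 0.1% by day 33, a 100 µl sample holds around ten thousand survivors, or about two per strain on average. A few rounds of regrowth in the flask could then transform the rankings, even with twenty cultures combined.

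Your filters offer limited protection. Both barcodes travel in the same cell, so their agreement excludes only hybridisation artefacts, and a ratio above 1 merely means beating the pool average.

I expect a list enriched for real long-lived mutants, but with false positives probably in the majority and many of your few dozen missing. Treat it as a set of nominations, and age each candidate individually beside wild type, counting colonies often enough to spot rebounds. Call only those that pass long-lived.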